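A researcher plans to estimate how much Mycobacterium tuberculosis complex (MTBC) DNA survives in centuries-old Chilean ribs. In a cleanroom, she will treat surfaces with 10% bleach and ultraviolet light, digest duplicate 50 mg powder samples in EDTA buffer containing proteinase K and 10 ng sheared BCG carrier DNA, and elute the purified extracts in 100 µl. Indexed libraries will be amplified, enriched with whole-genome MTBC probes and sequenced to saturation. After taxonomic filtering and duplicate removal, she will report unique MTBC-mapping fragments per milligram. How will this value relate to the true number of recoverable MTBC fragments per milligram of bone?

The number to work out first is how much DNA the carrier contributes, because BCG is itself a member of the MTBC and is more than 99.9% identical to M. tuberculosis across shared sequence. One genome weighs about 5 fg, so 10 ng is roughly two million genomes. Sheared to 100 to 200 bases, that makes around fifty to a hundred billion fragments, or one to two billion per milligram of bone.

By comparison, even a generous thousand ancient genomes per milligram, broken into 50-base pieces, would give roughly a hundred million fragments per milligram, and many ribs will hold orders of magnitude less. Stray mycobacterial DNA in reagents is possible too, but it would be a trace beside the carrier, and filtering would remove much of the environmental sequence.

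Nothing downstream removes BCG. It is added after the bleach and ultraviolet treatment, binds the probes and passes the taxonomic filter. Random shearing gives its fragments different ends, so they survive duplicate removal. True saturation would probably be out of reach, leaving the count governed by sequencing depth.

Her value will therefore greatly overestimate the recoverable ancient fragments, probably by orders of magnitude, and even uninfected ribs will look strongly positive. Blank subtraction or damage filtering will not reliably rescue the count. She should omit the BCG or use a carrier that cannot enter the libraries, such as linear polyacrylamide, run extraction and library blanks, and confirm ancient damage patterns. Any extracts already containing BCG need remaking from fresh powder.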